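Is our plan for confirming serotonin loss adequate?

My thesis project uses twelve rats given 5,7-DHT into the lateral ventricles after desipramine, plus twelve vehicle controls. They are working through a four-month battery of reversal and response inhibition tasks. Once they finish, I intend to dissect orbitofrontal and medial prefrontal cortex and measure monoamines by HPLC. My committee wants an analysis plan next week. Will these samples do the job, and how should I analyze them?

Whether a late serotonin assay reflects an earlier lesion depends largely on whether the raphe cell bodies survived. Infusion directly into cortex mostly spares them, and orbitofrontal levels can be back to normal in about three months. Experiments of that kind need a separate cohort collected during the key task. You infused into the ventricles, which also damages cell bodies, and you can expect a large depletion, around 80% or more, to outlast testing. Your planned samples are suitable.

1. Collect all the brains when the battery ends, alternating lesioned and control rats. Use consistent dissection landmarks and freeze the tissue promptly.
2. Measure serotonin, noradrenaline and dopamine in both regions, with both groups represented in every HPLC run.
3. Test raw concentrations against the vehicle group, region by region. Neither cortical area can act as an internal control, since this route affects both.
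4. Report depletion as 100 × (1 − treated mean/control mean), with a confidence interval and the individual values.
5. Inspect the catecholamine results to judge selectivity, including whether desipramine protected noradrenaline.
6. Decide on a criterion for an unsuccessful lesion before seeing the results, and apply it blind to behavior. With your route, a rat with normal serotonin is a real reason to suspect a missed infusion, so check its surgical record and placement.

If the committee asks about power, the requirement per group is roughly 16 × (SD/difference)² + 1 for 80% power at a two-sided alpha of 0.05. Taking an SD of 30 percentage points for illustration, an 80-point difference needs four rats. Confirm that with your own variance, but twelve should leave ample room for attrition.

The exact depletion will depend on your dose and delivery, and your assay will tell you what you achieved. Go ahead with the animals you have.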